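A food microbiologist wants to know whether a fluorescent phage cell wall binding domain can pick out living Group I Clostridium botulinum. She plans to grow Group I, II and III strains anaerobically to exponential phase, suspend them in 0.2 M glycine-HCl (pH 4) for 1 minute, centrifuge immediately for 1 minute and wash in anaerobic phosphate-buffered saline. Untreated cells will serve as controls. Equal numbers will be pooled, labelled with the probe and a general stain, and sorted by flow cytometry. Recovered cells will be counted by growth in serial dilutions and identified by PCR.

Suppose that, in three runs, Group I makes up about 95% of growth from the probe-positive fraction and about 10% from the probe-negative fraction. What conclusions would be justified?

Group I starts as about one third of the pool. A probe with no preference would leave it near that share in both fractions. Instead, it rises to 95% of growth in the positive fraction and falls to 10% in the negative fraction, consistently across three runs. Since the readout requires growth, the labelled population must include cells that were alive after treatment, labelling and sorting.

Growth-based counts could be distorted if the acid killed some groups more than others. However, pH 4 for about two minutes, including the spin, followed by a buffered wash is a mild exposure and is unlikely to kill a large share of the cells. The untreated controls provide a comparison for any loss. More decisively, both fractions come from the same treated pool. If acid had simply eliminated Groups II and III, Group I would dominate both fractions, whereas those groups supply 90% of growth from the negative one. Acid killing therefore does not explain the separation.

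The percentages describe the composition of each fraction. About 5% of the growth from the positive fraction belongs to other groups, and some Group I cells escape the positive gate. The proportion of all culturable Group I cells captured can be calculated from the absolute counts in the two fractions. Recovering living cells also does not mean that the probe binds only living cells, since dead cells can retain their walls.

She is justified in concluding that, after this pretreatment, the probe preferentially labels the tested Group I strains and allows living, culturable cells to be sorted from a mixture with Groups II and III at about 95% purity. This conclusion applies to exponential-phase vegetative cells, the form she tested.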